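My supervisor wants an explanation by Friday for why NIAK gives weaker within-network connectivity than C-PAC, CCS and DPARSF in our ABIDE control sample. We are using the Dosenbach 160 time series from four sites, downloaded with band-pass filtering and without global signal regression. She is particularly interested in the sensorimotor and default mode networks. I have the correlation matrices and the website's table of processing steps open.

The natural first move is to go down that table and rank the differences, probably starting with motion regression. But the table only describes what was intended. ABIDE's NIAK files marked as filtered equal the unfiltered ones, while the other three pipelines did band-pass theirs. I need to confirm that in our download, because it would mean we have been changing pipeline and filter together.

First I'll get the unfiltered counterparts for the same people and atlas. For each person and pipeline, I'll subtract one variant from the other and take the maximum absolute value. A zero says the switch changed nothing.

That won't say which state the duplicates are in, so spectra come next, using each of the four sites' repetition times. I'm looking for a steep loss of power beyond 0.1 Hz. A dip below 0.01 Hz proves little, as drift removal produces one too.

Then I'll band-pass all four unfiltered sets myself. With correlations converted by z = arctanh(r), I'll calculate each person's gap between NIAK and each other pipeline, network by network, before and after. The change is the number my supervisor needs. If we extend this to more atlases, I'll fit each edge with pipeline, filter, atlas and their interactions, plus random intercepts for site and subject within site. I'd refit without NIAK, whose duplicates would weaken the filter effect and manufacture an interaction.

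I mustn't oversell this. Filtering is probably worth a few hundredths in z, perhaps most in the sensorimotor network, so much of a large deficit should remain. I'll also take mean within-network minus mean between-network correlation on our fixed atlas. If that is almost zero, region ordering and alignment need checking before I interpret it.

Friday's summary will lead with the verified mismatch and what it explains. Motion regression, scrubbing, slice timing, smoothing and registration stay untested until changed individually. I'll limit the claim to this release, since NIAK may filter properly elsewhere.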